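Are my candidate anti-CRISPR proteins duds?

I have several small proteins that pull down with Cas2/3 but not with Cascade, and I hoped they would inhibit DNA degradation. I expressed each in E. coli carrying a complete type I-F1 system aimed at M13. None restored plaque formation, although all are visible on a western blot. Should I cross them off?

Retest them by transformation with a multicopy plasmid carrying your protospacer and PAM. Type I-F1 Cascade can hold M13 down without Cas2/3, so even a perfect nuclease inhibitor might restore no plaques.

Measure non-target divided by target transformants per microgram, under induction and selection for all plasmids, in at least three independent repeats. Compare each candidate with the uninhibited system and with guide-loaded Cascade alone, checking that these controls separate clearly. Cascade retains partial plasmid interference, so complete Cas2/3 inhibition should lower the ratio only to the Cascade-only level, which remains above one.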